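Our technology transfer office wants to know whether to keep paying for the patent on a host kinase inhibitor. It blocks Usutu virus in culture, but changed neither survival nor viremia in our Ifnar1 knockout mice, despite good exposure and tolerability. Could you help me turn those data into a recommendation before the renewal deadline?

Most people would cite the survival curves and let the patent lapse. However, your mice cannot respond to type I interferon, which a host-directed drug may need whatever its nominal target.

First compare nontoxic doses with vehicle in infected primary macrophages from your knockouts and matched wild-type mice, confirming viral growth in both. Compare log10(vehicle titer / treated titer) between genotypes with an interaction test. If only wild-type cells are protected, report efficacy as unresolved. If both are, the failure carries more weight. Such dependence is sparsely documented, so let your own cells guide you.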